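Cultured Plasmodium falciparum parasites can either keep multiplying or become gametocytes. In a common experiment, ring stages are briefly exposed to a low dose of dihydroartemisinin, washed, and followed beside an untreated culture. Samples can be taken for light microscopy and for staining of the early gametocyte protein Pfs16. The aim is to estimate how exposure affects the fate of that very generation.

Estimate conversion from gametocytes recognisable by shape on day 4, and regard a gain in Pfs16 alone as unproven. The reason lies in the order of events.

A converting parasite first expresses early genes and later changes shape. Counting the first event substitutes for counting the second only if progression is equally likely in both arms. Dihydroartemisinin may break that equality by triggering expression that leads nowhere. Even a perfectly specific antibody would then exaggerate conversion. The mechanism is uncertain and observations are few, so check whether your two readouts give similar treated-to-control ratios.

To count the second event, first close the population by adding N-acetylglucosamine at washout on day 0. Among R red cells, the starting parasites number R × day-1 parasitaemia, measured before egress. Those that develop number R × day-4 gametocytaemia, scored by Giemsa with ambiguous round forms excluded. Dividing cancels R:

Conversion (%) = 100 × day-4 gametocytaemia / day-1 parasitaemia.

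Show the numerator separately for each arm. Waiting can lose gametocytes to delay or death, so use a dose most parasites survive, take a later smear, and include an early gexp02 reporter if available.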